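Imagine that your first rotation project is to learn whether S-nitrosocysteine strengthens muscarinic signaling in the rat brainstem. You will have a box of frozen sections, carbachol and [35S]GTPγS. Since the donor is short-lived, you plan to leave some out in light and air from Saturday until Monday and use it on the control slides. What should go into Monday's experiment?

Use buffer as your control, and make Saturday's solution a separate treatment, alongside thiol-free vehicle aged just as long. Measure basal and stimulated binding for each. Why bother? Fresh donor strengthens the muscarinic response, but two-day-old donor practically extinguishes it, so comparing those two inflates your effect. If the trouble lies in the synthesis mixture, the aged vehicle should inhibit as well.

Then show specificity by reversing the fresh donor's effect with dithiothreitol and reproducing it with other fresh S-nitrosothiols. Unless Saturday's tube behaves like buffer, keep it off your control slides.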